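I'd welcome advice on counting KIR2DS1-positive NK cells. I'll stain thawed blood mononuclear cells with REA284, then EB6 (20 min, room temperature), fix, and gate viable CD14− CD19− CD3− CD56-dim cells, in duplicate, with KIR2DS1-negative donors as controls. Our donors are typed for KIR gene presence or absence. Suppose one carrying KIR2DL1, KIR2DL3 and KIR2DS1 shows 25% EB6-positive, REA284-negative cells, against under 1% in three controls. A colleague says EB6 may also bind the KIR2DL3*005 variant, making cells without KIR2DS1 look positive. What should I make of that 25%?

I start with what the gate actually selects. REA284 binds KIR2DL1, while EB6 binds both KIR2DL1 and KIR2DS1, so EB6-positive, REA284-negative cells are normally read as KIR2DS1-positive cells lacking KIR2DL1. Your colleague is right, though, that EB6 also recognises KIR2DL3*005, and cells expressing that variant would land in the same gate.

Do the controls protect me? They show that background is low in those three people, and, if they carry KIR2DL1, that REA284 separates it properly. But the cross-reaction depends on an allele they may simply lack. Your donor has KIR2DL3, and presence-or-absence typing cannot say which allele it is.

How large could the error be? The variant is a minority allele, so this donor more likely lacks it, and 25% is plausible for KIR2DS1. In a carrier, however, KIR2DL3 could be expressed on roughly a tenth to a third of these NK cells, enough to account for much or most of the signal. I cannot treat that as a small background to subtract, and the percentage alone cannot distinguish the explanations.

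I would therefore report 25% EB6-positive, REA284-negative cells for now, and withhold the KIR2DS1 label until KIR2DL3 has been typed for *005. A useful quick check is to add GL183, which recognises KIR2DL2, KIR2DL3 and KIR2DS2. A tight diagonal against EB6 suggests that both antibodies are binding the same molecule, whereas genuine KIR2DS1 should include a clear GL183-negative population. If *005 is absent, I would accept about 25% as the KIR2DS1-positive, KIR2DL1-negative fraction, remembering that cells expressing both are excluded. If it is present, I would exclude the donor from this comparison or count only GL183-negative cells in the gate and report that as a lower bound.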